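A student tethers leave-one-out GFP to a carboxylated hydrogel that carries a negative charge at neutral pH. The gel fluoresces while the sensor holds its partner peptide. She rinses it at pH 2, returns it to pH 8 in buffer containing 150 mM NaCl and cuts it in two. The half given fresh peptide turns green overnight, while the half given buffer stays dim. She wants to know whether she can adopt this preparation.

Question 1: When would such modest salt cause trouble?

Answer: It fails on positive scaffolds such as Ultrabithorax, which apparently bind negative residues around the vacated pocket and obstruct it. Those call for 1.0–1.25 M NaCl throughout stripping and refolding.

Question 2: Does that apply to her gel?

Answer: No. At refolding pH, her negative support repels those residues.

Question 3: What should she do next?

Answer: She should keep her buffers and read the brightening as peptide binding. Repeating the comparison on independent gels, dividing fluorescence with peptide by fluorescence without, will establish reproducibility.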